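Reading quickly, I'd have decided that activating the D1 dopamine receptor does little for neuron-like cells engineered to carry it, since they grow processes with or without a stimulating drug. But these cells store dopamine and probably stimulate themselves. Depleting their stores lets the drug's effect show.

Brain slices seem to set a similar trap. Their neurotensin receptors can move inside neurons before the experiment starts, probably in response to peptide released by cutting, leaving fewer for a drug to move. Both preparations apparently dose themselves, making an important signal look weak. Both are protected by a receptor blocker until the assay.

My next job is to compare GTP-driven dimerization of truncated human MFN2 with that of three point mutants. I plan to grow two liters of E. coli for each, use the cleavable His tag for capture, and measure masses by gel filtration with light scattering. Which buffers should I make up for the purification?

My material also spends hours with its stimulus before I touch it. MFN2 corresponds to the receptor, bacterial GTP to the dopamine or peptide, and ready-made dimers to the premature response. If those dimers survive, adding GTP will barely shift the mass, and I could score a working protein as unresponsive.

The parallels can't tell me whether they survive, but for MFN2 that is known. With the customary 400 mM salt and 5 mM magnesium, it retains host nucleotide and is mostly dimeric. A blocker isn't my answer, because loading precedes harvest and I need a vacant site.

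I'll therefore make magnesium-free HEPES buffers at pH 7.5, with 1 M NaCl for lysis and Ni-NTA and 800 mM for overnight dialysis. I'll change both salt and magnesium, as their separate contributions are unknown. Only the gel filtration buffer gets 150 mM KCl and 5 mM MgCl₂. Before adding GTP, I'll require each protein to be nucleotide-free by HPLC and about 50 kDa by light scattering.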